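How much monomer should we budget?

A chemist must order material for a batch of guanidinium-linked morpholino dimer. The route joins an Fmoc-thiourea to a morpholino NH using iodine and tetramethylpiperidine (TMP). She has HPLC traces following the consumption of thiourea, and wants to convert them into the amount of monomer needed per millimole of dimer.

Consumed thiourea becomes carbodiimide, which partitions among nucleophiles. In a simple competition model, the share becoming dimer at any moment is

f = k₁[morpholino] / (k₁[morpholino] + k₂[TMP] + k₃[water]).

TMP is a secondary amine and reacts despite its bulk, making its term the major loss. Consumption therefore overstates yield. Eliminate that term by substituting tertiary N-ethylmorpholine, which forms no stable guanidine. A large excess improves yield while sparing Fmoc, so try 10–20 equivalents in dry dichloromethane. That range is provisional. Measure a pilot's isolated fractional yield, Y, and budget 1/Y millimoles of thiourea per millimole of dimer.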